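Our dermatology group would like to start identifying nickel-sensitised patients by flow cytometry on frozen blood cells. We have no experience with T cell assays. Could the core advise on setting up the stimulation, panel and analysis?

I'd use a CD154 activation assay, piloted on about ten patch-test-positive patients and ten negatives. Patch testing remains the diagnostic standard, since nickel also activates cells from nonallergic people.

Rest thawed PBMC overnight, then culture 2 million per well in RPMI with 5% human AB serum. Stimulate for 6 hours with nickel sulfate (try 50, 100 and 200 µM), alongside medium and SEB controls. Include blocking anti-CD40 at 1 µg/mL to preserve surface CD154.

Stain for viability, CD14/CD19, CD3, CD4, CD45RA, CCR7, CD154, CD69 and the skin-homing marker CLA. Acquire at least 200,000 CD4 cells.

Report background-subtracted CD154/CD69 double positives among memory CD4 cells and their CLA-positive subset, setting provisional cutoffs from your negatives. If the groups overlap, try six-day dye dilution proliferation. Draw blood before patch testing, which can boost responses.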